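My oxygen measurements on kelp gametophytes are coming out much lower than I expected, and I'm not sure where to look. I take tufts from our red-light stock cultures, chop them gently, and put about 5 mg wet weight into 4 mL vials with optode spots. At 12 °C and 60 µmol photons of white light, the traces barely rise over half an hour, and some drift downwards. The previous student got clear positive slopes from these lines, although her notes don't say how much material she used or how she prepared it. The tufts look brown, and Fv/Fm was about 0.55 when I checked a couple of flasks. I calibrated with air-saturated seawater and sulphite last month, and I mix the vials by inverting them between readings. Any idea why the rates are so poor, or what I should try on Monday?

My best bet is too little tissue for the vial. At a plausible 5 to 20 µmol oxygen per gram wet weight per hour, you'd gain only about 1 to 4% air saturation in half an hour, which drift can easily hide. An Fv/Fm of 0.55 is reasonable for gametophytes, though it doesn't establish that the stocks are photosynthesising.

Next I'd suspect the chopping, since wounding raises respiration and releases material that feeds bacteria. Temperature is the other candidate, because optodes are sensitive to it, and handling cold vials warms them. An old calibration mostly affects absolute values and is unlikely to erase a slope.

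On Monday, recalibrate at 12 °C and compare seawater blanks with 5 mg and 25 mg of both intact and chopped tufts, ideally in triplicate. Use fresh filtered seawater, exclude bubbles, and keep the vials in a water bath, mixing with tiny stir bars or a glass bead on a rocker. Allow 15 minutes to settle, then record an hour of light and 30 minutes of darkness.

If slopes scale with biomass, just use more. If intact tufts win, let chopped material recover for a few days and rinse it before use. Drifting blanks point to the setup. If everything stays flat, check the light at the vial position, then try 30 and 120 µmol photons with 2 mM added bicarbonate. Failing that, run a rapid light curve on intact tufts, since some long-stored algae keep their Fv/Fm while losing electron transport. If transport is weak, retest after a week or two in fresh medium.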